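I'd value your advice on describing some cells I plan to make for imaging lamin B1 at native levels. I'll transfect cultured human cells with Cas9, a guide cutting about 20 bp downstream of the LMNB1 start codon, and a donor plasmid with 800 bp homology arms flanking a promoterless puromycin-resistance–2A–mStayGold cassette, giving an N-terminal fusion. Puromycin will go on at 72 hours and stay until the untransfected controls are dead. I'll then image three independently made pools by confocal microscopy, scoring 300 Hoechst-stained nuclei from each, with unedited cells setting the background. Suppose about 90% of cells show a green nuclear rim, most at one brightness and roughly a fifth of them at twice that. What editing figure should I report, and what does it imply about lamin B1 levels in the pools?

I'll start with what puromycin does to the denominator. A promoterless cassette gives resistance mainly after in-frame insertion into an expressed gene, so selection removes nearly everything that wasn't tagged. I could get 90% green rims whether the original knock-in rate was 1% or 30%.

Next I ask what Cas9 does besides enabling insertion. Assuming two LMNB1 copies, the brightness classes suggest that about 72% of cells have one tagged allele and 18% have two. It is tempting to call the remaining allele wild type, but a cell that achieved knock-in had active Cas9, and probably cut both. The cut is inside the coding sequence, where roughly two thirds of indels will shift the frame and probably abolish normal protein production. If, as a rough estimate, 60 to 90% of those alleles carry indels, then 40 to 60% of the dimmer cells have only their tagged copy working. They would look much like cells with an intact second allele. Downstream initiation or compensation could soften the loss, but I wouldn't assume either does.

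I would report that about 90% of puromycin-selected cells show nuclear rim fluorescence, with about a fifth of positives at an intensity consistent with biallelic tagging. I wouldn't call that editing efficiency, which needs an unselected sample, or claim native levels. The pools are probably mixtures in which roughly 30 to 45% of cells have one functional copy and as little as half the normal lamin B1, and the cassette may itself alter expression. I'd sequence the untagged allele and blot for lamin B1 against parental cells, quantifying both bands. For native-level imaging, I'd use validated biallelic or tagged/intact clones, or move the cut into the 5′ untranslated region and recheck expression.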